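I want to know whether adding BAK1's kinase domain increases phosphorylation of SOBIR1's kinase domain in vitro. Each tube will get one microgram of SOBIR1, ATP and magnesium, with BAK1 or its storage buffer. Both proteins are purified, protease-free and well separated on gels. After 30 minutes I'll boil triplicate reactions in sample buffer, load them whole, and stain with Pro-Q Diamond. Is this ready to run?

Best answer: Leaving out a partner altogether can change two things at once, with the whole effect credited to one. Similarly, an influenza polymerase mutant chosen for lost RNA-cap binding also loses a host partner, which probably helps explain its faster movement in the nucleus.

For your pair, the second change in leaves is receptor abundance. Silencing BAK1 lowers SOBIR1 levels, whereas inactivating SOBIR1 raises them, so leaf experiments need dominant-negative variants and phosphorylation corrected for receptor amount.

But unequal accumulation requires protein to be made or destroyed, and your tubes have neither synthesis nor proteases. The microgram you add is the microgram you load, with or without BAK1. Go ahead, and compare the SOBIR1 bands directly.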